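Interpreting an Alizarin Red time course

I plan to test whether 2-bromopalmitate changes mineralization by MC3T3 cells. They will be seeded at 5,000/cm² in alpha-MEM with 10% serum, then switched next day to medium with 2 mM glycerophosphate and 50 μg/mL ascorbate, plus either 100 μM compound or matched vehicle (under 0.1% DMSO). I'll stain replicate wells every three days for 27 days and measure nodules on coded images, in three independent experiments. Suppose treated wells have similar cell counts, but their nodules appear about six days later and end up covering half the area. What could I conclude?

The solvent deserves a look first, because 0.1% DMSO is about 14 mM and will be present for nearly four weeks. DMSO can influence osteoblast differentiation, but both arms receive the same amount, so a shift in timing or nodule shape from solvent alone would appear in both. To explain a six-day lag and a halving of area, it would have to interact strongly with the compound, which is unlikely at this level.

The effective dose matters more for interpretation. Ten percent serum supplies roughly 30–40 μM albumin, so 100 μM compound is about three molecules per albumin. Much will be bound, but cells will still be substantially exposed. Similar cell counts argue against gross toxicity, though they don't exclude metabolic effects. Besides inhibiting palmitoylation of many proteins, 2-bromopalmitate inhibits fatty acid oxidation and other lipid enzymes. That limits the mechanism you can claim without undermining the observed effect.

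I also considered whether the mineral supply could cap the signal. The medium provides about 1.8 mM calcium and 1 mM phosphate, with up to 2 mM more from glycerophosphate. With routine feeding every two or three days, which also replaces the short-lived ascorbate, this should support cell-dependent mineralization with little of the nonspecific precipitation associated with 10 mM glycerophosphate. Any ceiling would tend to narrow the difference between arms.

You could conclude that 100 μM 2-bromopalmitate delays mineralized nodule formation and halves nodule area at day 27 relative to vehicle, without an evident loss of cells. The lag is about six days, with a resolution of roughly three. Compare treated day 27 with control day 21: if they match and treated wells are still gaining area, the delay alone could explain the smaller endpoint. The result is consistent with a role for palmitoylation, but establishing that would need a specific perturbation, such as a palmitoylation-site mutant.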